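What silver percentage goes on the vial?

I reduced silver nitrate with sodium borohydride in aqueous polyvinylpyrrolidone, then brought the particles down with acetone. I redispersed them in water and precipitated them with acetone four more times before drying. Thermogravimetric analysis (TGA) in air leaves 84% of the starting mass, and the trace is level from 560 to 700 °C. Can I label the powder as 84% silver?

**Best answer:** A level trace arises when only nonvolatile material remains, and yours may include sodium borate. Borohydride turns into this salt, which acetone can precipitate with the particles at every wash. Heating dehydrates it but leaves it in the pan, so 84% is only an upper bound. Borate can make up roughly a fifth of the crystalline material, though evidence is too thin for a standard correction. Digest a weighed portion in nitric acid, measure silver by atomic absorption or thiocyanate titration, and put that percentage on the vial.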